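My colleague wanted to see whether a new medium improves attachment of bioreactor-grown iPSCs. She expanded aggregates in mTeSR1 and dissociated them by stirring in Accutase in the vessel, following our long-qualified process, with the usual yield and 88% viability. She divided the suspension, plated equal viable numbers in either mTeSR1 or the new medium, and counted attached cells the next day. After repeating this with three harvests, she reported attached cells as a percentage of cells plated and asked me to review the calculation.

A hurried review might see a new medium, a stirred harvest, and a reassuring viability, and wrongly send this back for missing recovery data. That objection applies when aggregates have grown in a different medium before being stirred in enzyme. Such cultures can lose many cells, perhaps through greater shear sensitivity, without viability revealing it, and the harvest must then be compared with a gently digested sample taken beforehand.

Her cells first met the new medium after they had been harvested and counted. Both groups came from one suspension made by our established process, so the harvest cannot have treated them differently.

Her calculation is therefore right. Attachment is 100% × attached viable cells / viable cells plated. She should average the wells for each medium within each harvest, take the difference between media, and report the three paired differences with their mean and spread. The conclusion should be worded as next-day attachment and survival on plates. I would approve the analysis without further harvest measurements.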